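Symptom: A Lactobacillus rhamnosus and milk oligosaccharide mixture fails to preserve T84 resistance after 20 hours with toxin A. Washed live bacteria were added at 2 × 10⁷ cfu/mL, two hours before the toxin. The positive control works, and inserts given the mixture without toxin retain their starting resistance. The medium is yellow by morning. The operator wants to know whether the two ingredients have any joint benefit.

Remedy: Lower the inoculum before concluding anything. Joint protection can peak near 10⁵ cfu/mL and be lost above 10⁷. Challenge a tenfold series from 10³ to 10⁸, with and without oligosaccharides, alongside oligosaccharide-only and toxin-only inserts. Subtract the toxin-only fraction of resistance retained from each treatment's fraction, then select the dose where the mixture most exceeds both ingredients added together. Overdosed inserts can look normal without toxin, and protective cultures can reach pH 5, so neither observation guides dosing. Repeat the best dose, since few strains have been characterized.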